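A catalytic mutant is meant to reveal whether a protease acts by cleaving. For an intramembrane protease that raises a partner's abundance, the test can mislead. Its two catalytic aspartates may also bind and shelter the intact partner, so replacing either abolishes an effect that never involved cleavage. A different inactivating mutation, which preserves binding, exposes the error.

Thus the way in which an enzyme is silenced determines what else is lost.

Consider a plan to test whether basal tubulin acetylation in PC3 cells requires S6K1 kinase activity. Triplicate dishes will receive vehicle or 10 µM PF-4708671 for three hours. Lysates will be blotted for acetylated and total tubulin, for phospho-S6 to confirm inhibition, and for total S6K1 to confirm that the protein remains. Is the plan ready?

The design uses one means of inactivation and takes the protein's survival as proof that its other functions survive. Any that fail alongside catalysis will be counted as catalytic. With the drug in place of the aspartate mutant, a fall in acetylation would overstate the case for kinase activity.

Such a fall is expected in these cells. PF-4708671, however, also causes Thr389 hyperphosphorylation, the reverse of what stress does when it inactivates S6K1. It may therefore deplete a dephosphorylated form that promotes acetylation non-catalytically. In contrast to the protease, no variant is yet proven to separate the functions, so several are needed.

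Extend the plan before running it. Add a phospho-Thr389 blot and a stress condition, and test the drug in S6K1-deficient cells. Then compare rescue by wild-type, kinase-dead, non-phosphorylatable and phosphomimetic S6K1. Rescue by the kinase-dead protein, if it occurred, would show that catalysis is dispensable.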